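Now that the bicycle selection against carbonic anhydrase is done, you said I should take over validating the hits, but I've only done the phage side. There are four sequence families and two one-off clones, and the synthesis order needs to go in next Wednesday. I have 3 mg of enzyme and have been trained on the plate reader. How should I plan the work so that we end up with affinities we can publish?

I'd measure unlabelled bicycles by fluorescence polarisation competition, then confirm the best two or three by an independent method. That suits your training and gives affinities free of dye effects.

For Wednesday, order:

- The most enriched member of each family and both one-offs, about 5 mg each at 95% purity or better, with HPLC and mass data. Specify the scaffold used in the selection, retain the constant flanking residues, and amidate the C-terminus.
- About 1 mg each of N-terminal and C-terminal fluorescein versions of each family representative, labelled through a short spacer. A dye differs chemically from a protein fusion, so it can weaken binding even at the end that joined the phage. This is hard to predict, but if money is tight, start with one version and check it against the unlabelled peptide. Avoid adding cysteine, which would disrupt cyclisation.
- One scrambled, cyclised negative control.

While they are being made, check the enzyme using 4-nitrophenyl acetate hydrolysis, with acetazolamide as the reference inhibitor, and freeze aliquots. A good starting buffer is 25 mM HEPES at pH 7.4, 100 mM NaCl and 0.01% Tween 20. Leave out chelators to protect the zinc.

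When the peptides arrive:

- Determine concentrations by absorbance or amino acid analysis, because powder weight includes water and counterions.
- Titrate enzyme against 2 to 5 nM tracer in black 384-well plates, using 20 µL wells and sixteen twofold dilutions from 10 µM. Read at 30 and 90 minutes to check equilibration.
- Compete the unlabelled peptides against each family's tighter tracer at 50 to 70% tracer bound, and fit an exact competition model to obtain Kd. Include acetazolamide to test for binding at the active site.
- Rank hits by unlabelled affinity, and drop one with a weak tracer only if its unlabelled form is also weak.
- Report the mean and standard deviation from three independent experiments.

Failure to compete may mean a different binding site, so test those peptides directly before discarding them. SPR is best for this, for very tight binders, or if no tracer works, and you can reuse any biotinylated target from the selection. ITC also gives stoichiometry, but takes roughly 0.2 mg per small-cell run.

Your 3 mg is about 100 nmol, enough to allow 1 mg each for plate assays, confirmation and repeats.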